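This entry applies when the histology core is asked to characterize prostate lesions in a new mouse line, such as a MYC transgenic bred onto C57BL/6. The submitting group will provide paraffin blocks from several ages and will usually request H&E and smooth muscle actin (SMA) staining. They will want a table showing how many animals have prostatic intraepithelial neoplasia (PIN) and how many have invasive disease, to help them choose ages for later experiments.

Require extension into stroma before calling invasion. In Lo-MYC mice on FVB, cribriform PIN often loses nearly all its SMA while keeping some basal cells, so sheath loss alone risks overcalling cancer. Watch for the same pattern in any new line.

1. Stain consecutive sections with H&E, for SMA (clone 1A4, 1:1000), and for keratin 5 or p63. Check benign glands first, since failed staining mimics loss.
2. Find suspect borders with SMA. Examine them at high power, because small extensions and flattened basal cells are easily missed.
3. Assign cribriform PIN where cells span the lumen but stay out of stroma. Log complete SMA gaps so these glands can be revisited.
4. Assign apparent microinvasion where buds or nests reach stroma through SMA-free regions, even with basal cells. Accept mild atypia, as such foci in Lo-MYC are less atypical than PIN.
5. Assign unequivocal carcinoma only to infiltrating glands without basal cells. Confirm deeper, since one plane can miss sparse cells. Expect this to exclude most microinvasion.
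6. Tabulate the two invasion categories separately, so readers can see what each count contains.
7. Before dropping routine basal stains, code lesions from several mice, including suspected microinvasion. Score with H&E and SMA, treating any stromal extension as carcinoma, then rescore blind with basal loss also required. If every lesion gets the same call, reserve basal stains for doubtful foci. Otherwise, retain the stains and both categories.

Is this sure to give the right count? No. It is workable, but has not been shown to be more accurate, and the criteria aren't established for other strains. Muscle might thin ahead of invasion, or complete gaps might mark early invasion with leftover basal cells. Both predict a lower second count in step 7, so a drop cannot identify the correct one. State that the criteria are borrowed, and issue both counts.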